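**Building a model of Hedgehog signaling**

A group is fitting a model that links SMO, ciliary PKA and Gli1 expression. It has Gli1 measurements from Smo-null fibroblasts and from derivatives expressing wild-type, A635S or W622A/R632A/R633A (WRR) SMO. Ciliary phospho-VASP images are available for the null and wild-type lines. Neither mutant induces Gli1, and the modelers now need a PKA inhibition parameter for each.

Each parameter needs its own reporter measurement. Assigning zero inhibition to both mutants could misplace WRR by the full null-to-rescue interval, because it can suppress the reporter without activating transcription. A635S, designed to convert the pseudosubstrate into a substrate, suppresses less, but perhaps still somewhat.

Image all four lines, matching ciliary SMO where expressed and sampling Gli1 alongside. Apply 100 nM SAG for 24 hours and then forskolin for 15 minutes, titrating from 100 nM to an intermediate response that H89 prevents. In GFP-segmented sum projections, correct both channels against a ring about ten pixels wide. Fit biological replicate means of phospho-VASP/GFP. Probe persistent suppression with pertussis toxin (100 ng/mL, 16 hours), validated against SSTR3.

The model must allow a low reporter signal to coexist with absent transcription, and its parameter should not be interpreted as binding affinity. Support for this pattern is narrow and varies between laboratories, so verify it in the cells being modeled.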